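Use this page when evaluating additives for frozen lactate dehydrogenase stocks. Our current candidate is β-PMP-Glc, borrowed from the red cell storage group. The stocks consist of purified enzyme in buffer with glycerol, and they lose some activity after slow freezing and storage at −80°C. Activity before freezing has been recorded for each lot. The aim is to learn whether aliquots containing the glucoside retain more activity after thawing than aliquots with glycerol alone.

Most people would mix on ice and freeze promptly, and that is correct here.

1. Keep the mixtures cold to preserve activity. With intact red cells, this additive can reduce survival unless they first spend 5–10 minutes together at room temperature. Purified enzyme has no membrane to cross or rupture, so that requirement does not carry over.
2. Freeze several concentrations alongside glycerol-only aliquots, so that all share one cooling history.
3. Thaw them identically and divide each activity by that of the same mixture unfrozen, which accounts for any direct effect on the assay. Compare these recoveries as usual.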